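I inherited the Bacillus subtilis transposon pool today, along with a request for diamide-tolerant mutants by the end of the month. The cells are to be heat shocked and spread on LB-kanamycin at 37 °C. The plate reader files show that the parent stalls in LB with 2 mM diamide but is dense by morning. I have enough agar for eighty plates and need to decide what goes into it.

My instinct is to pour at 2 mM, but that could waste all eighty. Cells sharing a well probably exhaust the diamide together, whereas agar keeps feeding it to each scattered cell. I should expect something nearer 200 µM, with little room either way: half may let weak satellites through, and double may leave nothing.

So I'll first spread my intended heat-shocked inoculum on fresh kanamycin plates containing 0, 50, 100, 200, 300 and 400 µM. Whichever shows distinct, satellite-free colonies after 40 hours sets the concentration for the big batch.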